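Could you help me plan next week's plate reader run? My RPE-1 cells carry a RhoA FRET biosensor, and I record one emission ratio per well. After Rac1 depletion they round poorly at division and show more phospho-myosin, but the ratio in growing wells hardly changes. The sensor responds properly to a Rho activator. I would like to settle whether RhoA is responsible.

Add wells arrested in G2, and read them with the arresting drug still present. A whole-well ratio pools cells just as a lysate does, so a rise confined to the minority approaching mitosis nearly disappears.

Start with about 9 µM RO-3306 for 16–20 hours. Avoid washing it out during any change to reading medium, because depleted cells may then enter mitosis before controls. On the same plate, include asynchronous vehicle wells and G1/S wells given two 2 mM thymidine blocks of 16–18 hours, separated by an 8–9 hour release.

Keep serum constant and all wells similarly subconfluent. Use sister wells to confirm comparable enrichment by DNA content, low phospho-histone H3 and little death. Subtract background from each channel, then compare depleted and control ratios within each condition on at least three independent plates.

A gap that opens in G2 would explain your flat readings, although that expectation comes from a single cell model. Because arrest can disturb signaling, finish by filming unsynchronized cells to see whether Y-27632 restores rounding.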